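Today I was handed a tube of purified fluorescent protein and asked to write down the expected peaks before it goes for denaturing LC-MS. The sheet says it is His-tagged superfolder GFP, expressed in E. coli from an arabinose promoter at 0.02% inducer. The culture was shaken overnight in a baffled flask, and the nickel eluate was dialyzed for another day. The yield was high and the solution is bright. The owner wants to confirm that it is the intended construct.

Does the high expression give me any reason to predict a large population without chromophore? It would with a biliverdin protein such as smURFP co-expressed with heme oxygenase. There, strong induction can leave most chains empty, probably because the cells cannot supply pigment quickly enough.

This tube holds superfolder GFP, though. Each chain builds its chromophore from its own residues and needs only folding, oxygen and time. There is no separate pigment supply to outrun, and an aerated culture followed by a day of dialysis allows ample maturation. The ordinary prediction applies.

I will calculate the average mass from the full construct, including its tag, and subtract about 20 Da for the dehydration and oxidation that form the chromophore. I will also check whether the second residue favors removal of the initiator methionine, which would take off another 131 Da.

My entry will predict one main species at that mature mass. I will submit the sample as it is and compare the deconvoluted peak with the calculation, using the facility's usual tolerance.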